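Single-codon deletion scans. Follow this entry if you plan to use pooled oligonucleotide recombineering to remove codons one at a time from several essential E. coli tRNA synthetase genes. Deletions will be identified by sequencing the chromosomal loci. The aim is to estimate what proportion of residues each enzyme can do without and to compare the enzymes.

Score all pools after the same stretch of further growth. In CRISPR substitution libraries of essential genes, some edits seen at recovery later drop out, raising early estimates unevenly. Recombineered deletions may do likewise on a different schedule, so the steps include a check.

1. Sequence each recovered pool, to distinguish late losses from deletions missing at the outset.
2. Expand overnight and propagate three cultures for about 15 generations, counted as the sum of log2(final OD/starting OD). Stay at or below OD600 0.5, and enlarge transfers when editing is rare to prevent bottlenecks.
3. Collect generations 0, 5, 10 and 15. Synonymous controls should persist, and continued decline of known lethal controls is a reason to try longer growth.
4. Equalise reads per variant, since depth affects detection, and divide detected deletions by designed deletions.
5. Describe losses as failure to persist, because viable slow growers may be among them.

The late endpoint is serviceable, without proof that it sorts viable from dead more accurately. Compare enzymes there, and give the recovery values too.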